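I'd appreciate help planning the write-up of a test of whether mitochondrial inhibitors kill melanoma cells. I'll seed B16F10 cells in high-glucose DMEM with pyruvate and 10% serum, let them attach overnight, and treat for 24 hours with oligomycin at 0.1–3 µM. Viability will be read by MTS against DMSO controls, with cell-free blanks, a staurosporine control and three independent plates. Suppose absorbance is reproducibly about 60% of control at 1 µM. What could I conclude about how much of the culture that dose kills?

You could not say how much of the culture is killed. The result would show about 40% less MTS reduction per well, which is compatible with almost no death.

MTS signal depends on both the number of cells and how quickly each supplies reducing equivalents from NAD(P)H. Oligomycin blocks mitochondrial ATP synthase and changes that metabolism, so you cannot assume equal signal per living cell in treated and control wells. In high-glucose medium with pyruvate, B16F10 cells can probably meet much of their ATP demand through glycolysis and survive while growing more slowly.

Slower growth alone could explain the whole effect. With a doubling time of roughly 16–20 hours, controls would expand about 2.3- to 2.8-fold during treatment. Treated cells that expanded only 1.4- to 1.7-fold would read 60% without any dying. Your blanks, staurosporine control and replicate plates show that the assay works reproducibly, but do not separate these explanations.

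To measure killing, add Hoechst and propidium iodide directly to parallel wells, without washing away floating cells, and count live and dead cells at the start and at 24 hours. A rise in the dead fraction would show killing, whereas fewer cells with no such rise would indicate growth inhibition. Unchanged counts would point to less MTS reduction per cell.

For now, write: "Oligomycin at 1 µM lowered MTS reduction to approximately 60% of the DMSO control after 24 hours."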